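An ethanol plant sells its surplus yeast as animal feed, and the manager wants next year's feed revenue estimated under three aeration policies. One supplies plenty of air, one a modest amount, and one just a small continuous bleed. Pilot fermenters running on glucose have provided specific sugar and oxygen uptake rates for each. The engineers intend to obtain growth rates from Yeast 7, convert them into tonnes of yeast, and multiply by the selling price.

Notice that all the money rests on one calculated quantity. Biomass yield is growth rate divided by specific glucose uptake, so any percentage error in growth passes straight into revenue.

And that error will favor the air bleed. When glucose uptake is large relative to oxygen uptake, Yeast 7 can grow unrealistically fast by running a loop through r_1117, a mitochondrial aspartate transport step with no known experimental backing. Entering both measured rates does not prevent this, and a believable answer for plentiful air won't reveal it. The plant would be budgeting for yeast that never appears.

So we constrain both uptakes, set the lower and upper bounds of r_1117 to zero for all three policies, and then maximize growth. We repeat with the reaction open to learn how much of the forecast depended on it.

Next, we ask for pilot dry weights to check the yields. Should only the low-air prediction remain high, we keep its growth at the optimum, minimize total absolute flux, and investigate the loops that persist before anyone changes ATP maintenance. After that, we can convert to tonnes and put a price on them.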